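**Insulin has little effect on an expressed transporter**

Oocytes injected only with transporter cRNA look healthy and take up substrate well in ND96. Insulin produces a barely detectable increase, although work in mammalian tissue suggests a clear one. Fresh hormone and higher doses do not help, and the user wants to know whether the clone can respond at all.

Such results can arise when the bath's 2 mM K⁺ damps the response mediated by the oocyte's resident receptor, leaving a possible doubling or tripling almost invisible. Unless transport requires external K⁺, carry out both pretreatment and uptake in 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. Include untreated and water-injected cells. Record absolute gains beside fold gains, as baselines can shift unevenly among constructs. Evidence covers few transporters, so verify the improvement against ND96 in the same batch.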